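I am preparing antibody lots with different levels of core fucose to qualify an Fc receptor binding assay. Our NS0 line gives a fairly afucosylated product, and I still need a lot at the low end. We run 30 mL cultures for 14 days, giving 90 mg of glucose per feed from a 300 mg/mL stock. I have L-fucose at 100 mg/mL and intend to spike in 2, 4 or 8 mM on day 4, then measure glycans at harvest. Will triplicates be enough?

The dosing matters more than the replicate count. A few millimolar of fucose over an unchanged glucose feed can give a very reproducible null even when fucose could do the job. Make it a substantial share of the sugar you feed.

1. Choose replacement fractions, f, of 8, 17, 33 and 67% by mass, plus a glucose-only control.
2. For each feed, give f × 90 mg of fucose and (1 − f) × 90 mg of glucose. Divide by the stock concentrations for volumes. At 33%, pipette 297 µL of fucose and 201 µL of glucose.
3. Do this at every sugar feed from day 4. If you later include galactose, start with combined replacement below about 85%.
4. Follow viability, osmolality and residual glucose. Fucose is poor fuel, so reduce f if glucose is exhausted. Repeated rescue additions would change the mixture you are testing.
5. Subtract high-mannose glycans from total afucosylated glycans to obtain complex afucosylation, and only then normalize to the control. Fucose can reduce both groups, so report high mannose for each lot too.
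6. Take the smallest fraction that separates your lots adequately and yields enough antibody. The middle of the range is a reasonable expectation, as the top can sacrifice roughly 20% of titer for little gain.
7. Confirm the condition with your own line in a pH-controlled bioreactor, since the shift could be considerably bigger there.

Treat the transfer to NS0 as something to verify. The approach rests on related CHO lines, and other laboratories have had mixed outcomes. Competition with glucose is only a possible explanation, because the evidence leaves ratio, dose and timing entangled. Include cultures given the same fucose amounts on the same days with all 90 mg of glucose. If you also run your original spikes and see nothing, apply that conclusion only to that regimen.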